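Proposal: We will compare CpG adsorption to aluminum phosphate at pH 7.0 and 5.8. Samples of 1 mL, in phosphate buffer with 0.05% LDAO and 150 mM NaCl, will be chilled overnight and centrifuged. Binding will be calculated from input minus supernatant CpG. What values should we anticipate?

Review: Binding here is never observed directly, and a subtraction cannot distinguish bound material from material made insoluble. In bacterial dye-binding assays, for example, added gentamicin can precipitate Congo red, which is then counted as bound. Your CpG could go the way of that dye, giving perhaps 10–40% apparent adsorption on a negative surface that holds little.

I would attribute such values provisionally to LDAO. At 0.05%, it can lower dissolved CpG at both pH values, apparently by precipitation, although pH 7 tubes may look clear. Because results differ among labs, please check aluminum-free recovery at each pH against a reference also lacking LDAO. A detergent-containing control alone could hide the loss. Reduce LDAO until recovery is complete before comparing adsorption.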